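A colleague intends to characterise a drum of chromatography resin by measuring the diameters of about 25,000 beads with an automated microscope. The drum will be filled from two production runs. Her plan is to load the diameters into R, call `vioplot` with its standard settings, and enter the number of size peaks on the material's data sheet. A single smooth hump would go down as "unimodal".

Bead diameters scatter around a typical size set by the conditions of each run. Pooling two runs adds two such distributions together, and if their centres differ enough, the total has two peaks with a shallow valley between them.

The proposed figure can lose that valley. For equal Gaussian groups about 2.5 within-group standard deviations (SD) apart, default `vioplot` gives one hump even from tens of thousands of values. The threshold is not established for skewed sizes or uneven blends, but checking costs little, so I would amend the plan as follows.

First, export the diameters without rounding or binning, and run `diptest::dip.test(diameter)`. A small p-value from this test, Hartigan's dip test, is evidence of more than one mode.

Second, redraw the data with `DataVisualizations::MDplot` or ggplot2's `geom_violin`. These first two changes matter most. A default histogram, bean plot or ridgeline plot is a poor substitute, since each can put peaks into uniform data. Even `MDplot` may overstate modes, so pass over small ripples and compare the outline with the quantiles and the smallest and largest beads.

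Third, if the test and the new figure conflict, simulate samples of 25,000 from a uniform distribution, one Gaussian, and pairs of Gaussians 2 to 3 SD apart. Use about 100 repeats per setting and apply the same functions. This shows which method overlooks or invents peaks for those shapes, and how small a separation she could detect.

Finally, change the data sheet wording. Equal Gaussian runs less than 2 SD apart really do make one peak, so a single peak cannot certify that the runs match. If neither check finds several modes, she should enter "no evidence of multimodality". If both do, she should set the original hump aside and enter "multimodal", with the names of the test and plotting function.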